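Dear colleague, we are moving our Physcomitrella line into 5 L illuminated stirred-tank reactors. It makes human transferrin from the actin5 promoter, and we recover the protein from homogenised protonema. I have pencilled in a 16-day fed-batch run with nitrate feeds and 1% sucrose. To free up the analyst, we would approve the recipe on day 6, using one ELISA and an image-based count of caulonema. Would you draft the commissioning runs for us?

A day 6 approval could pass a recipe that leaves almost no transferrin on day 16. Moss given 1% sucrose can produce normally for a week and then lose nearly everything. Your image count would add false reassurance, because both sugar and auxin induce caulonema, although sugar lowers product and auxin raises it. Glucose is no remedy, since it also cuts product without a worthwhile gain in growth.

I would commission the reactors this way.

1. Remove sugar from both the starting medium and the feed. This is the priority. Fill the vessels with Knop medium containing microelements and 1 g/L MES at pH 5.5, inoculate near 100 mg dry weight per litre, and illuminate them.
2. Run untreated vessels against vessels dosed with 10 µM of the auxin 1-naphthaleneacetic acid.
3. Begin with dosing on day 3, then compare day 5 or 7. Early dosing tends to suit fed-batch operation, but recheck it if you move to semi-continuous culture.
4. Obtain at least three independent cultures per condition. Track biomass, nitrate and tissue transferrin to day 16, sampling daily from day 6 to day 10.
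5. Select on transferrin per vessel, calculated as content per gram of fresh weight times the fresh weight recovered. Auxin can reduce biomass, so a tripling per gram may amount to only a doubling overall.
6. Let the time course set the run length. Expect a peak at a little over a week, well before your planned finish. Depleted nitrate and brown medium signal trouble, and your feeds cannot be relied on to hold the product up.

The case against sugar rests on flask cultures of a single line making one protein. Your reactors share the organism, promoter and reliance on light, so I would start from the same default. You can verify it by running sucrose and sugar-free vessels in parallel through the final harvest.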